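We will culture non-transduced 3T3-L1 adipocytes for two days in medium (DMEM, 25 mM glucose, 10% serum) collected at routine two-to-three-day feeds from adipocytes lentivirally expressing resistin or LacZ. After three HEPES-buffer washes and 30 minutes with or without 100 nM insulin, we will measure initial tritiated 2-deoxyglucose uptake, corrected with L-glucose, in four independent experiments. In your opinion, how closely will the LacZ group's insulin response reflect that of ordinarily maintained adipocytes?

The LacZ group should reflect ordinary adipocytes reasonably closely, with a clear, probably severalfold stimulation of uptake by insulin, although the absolute rates may differ somewhat.

The point worth weighing is that the medium has already been used and will have supported cells for four to five days by the assay. To distort the response badly, it would have to run nearly out of glucose, which raises basal transport, or accumulate enough inhibitory material to blunt insulin action. At a rough consumption of 2–4 mM per day in usual feeding volumes, medium starting at 25 mM should finish at or above physiological glucose. Lactate and secreted factors will be somewhat higher, but these are the same products adipocytes sit in between routine feeds. LacZ is an intracellular enzyme, and cells carrying a standard replication-defective vector don't keep releasing virus, so transduction should add little.

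The assay also limits any effect. Three washes remove residual glucose that would compete with the tracer, and 100 nM insulin is saturating, so small shifts in sensitivity should barely alter the response. The L-glucose correction accounts for trapped label and non-specific entry.

Finally, the resistin medium is collected on the same schedule, so both groups share the general effects of medium age. LacZ-conditioned medium is therefore a suitable baseline, and basal and stimulated uptake can be compared with it within each of the four experiments.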